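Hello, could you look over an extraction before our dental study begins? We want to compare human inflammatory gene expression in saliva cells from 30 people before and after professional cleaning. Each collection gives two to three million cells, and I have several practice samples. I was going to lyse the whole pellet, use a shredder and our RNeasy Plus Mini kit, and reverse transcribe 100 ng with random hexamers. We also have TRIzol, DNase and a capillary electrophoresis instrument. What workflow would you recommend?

The change that matters most is to break the oral bacteria before removing DNA. They probably survive both buffer and shredder, and the kit can only remove DNA that is free. Your 100 ng could then be partly bacterial DNA, in a proportion that cleaning itself may alter. An hour of DNase is unlikely to suffice, while overnight or repeated digestion harms RNA.

1. Count the cells and make portions of about one million. Larger loads would need their own validation.
2. Add 350–600 µL of Buffer RLT Plus to each, with enough to cover what stays among the beads.
3. Add mixed 0.5 and 1.0 mm ceramic beads and vortex for 5 minutes. Do not substitute 3 mm glass beads, which leave some DNA behind.
4. Centrifuge the tubes at 12,000 × g for 1 minute.
5. Transfer the supernatant to the gDNA eliminator column, then purify RNA from its flow-through with no DNase. Keep this column, because beads followed by TRIzol still leave DNA to digest. If your material is degraded, consider the kit's total RNA variant, which keeps fragments below 200 nucleotides.
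6. Validate on the practice samples, since the approach rests on limited experience with sputum and saliva may behave differently. First run your polymerase with universal bacterial primers and no template, as some enzymes contain bacterial DNA. Then process half of each sample with beads and half without, and run that PCR on RNA that has not been reverse transcribed. Human-gene controls cannot replace this. No band means the DNA is undetectable by this assay.
7. Judge quality by RT-qPCR, because remaining bacterial RNA will distort your instrument's integrity numbers. Amplify regions of about 75 and 400 bp from one human housekeeping transcript and calculate ΔCt = Ct(long) − Ct(short). Provided the efficiencies are comparable, a wider gap means more degradation.

Begin the study once the bead-treated halves come up clear without a worse ΔCt.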